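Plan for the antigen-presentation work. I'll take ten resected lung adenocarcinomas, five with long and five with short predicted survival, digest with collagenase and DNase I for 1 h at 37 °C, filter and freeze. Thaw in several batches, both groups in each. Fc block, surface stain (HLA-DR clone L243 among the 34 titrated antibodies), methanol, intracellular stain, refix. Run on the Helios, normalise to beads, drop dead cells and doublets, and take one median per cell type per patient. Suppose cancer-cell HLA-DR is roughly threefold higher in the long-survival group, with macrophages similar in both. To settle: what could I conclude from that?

Bead normalisation corrects instrument drift but leaves staining differences, so could batch effects or nonspecific L243 binding produce the gap? Either would have to favour one group. Both groups are in every batch, the antibody is titrated and Fc receptors are blocked. A general staining shift would also move the macrophages, which match, and Fc-mediated binding would affect them most. Neither is a credible source of a threefold difference confined to cancer cells.

I could conclude that cancer cells carry more surface HLA-DR in the tumours with longer predicted survival, consistent with greater class II presentation capacity. Plot all ten patient medians and compare five against five. This would be a small-cohort association with predicted prognosis, with any effect on actual survival still untested.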